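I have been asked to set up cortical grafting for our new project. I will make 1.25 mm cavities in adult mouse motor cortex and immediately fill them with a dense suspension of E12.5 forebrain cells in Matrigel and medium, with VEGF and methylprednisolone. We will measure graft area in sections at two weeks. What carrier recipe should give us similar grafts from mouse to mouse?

My instinct is to make the gel firm, but 1:2 and 1:3 Matrigel to medium often leave gaps against the host. A 1:4 mix gives more uniform sizes than either, and bigger grafts than 1:3 or 1:5. Whether softness or smoother delivery explains this is unsettled. Labs get differing results, so I will also graft several mice with our customary mix, matching lot, cell density, volume and handling, and score area, gaps and variability blind. I will use 1:4 unless the customary mix does at least as well.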